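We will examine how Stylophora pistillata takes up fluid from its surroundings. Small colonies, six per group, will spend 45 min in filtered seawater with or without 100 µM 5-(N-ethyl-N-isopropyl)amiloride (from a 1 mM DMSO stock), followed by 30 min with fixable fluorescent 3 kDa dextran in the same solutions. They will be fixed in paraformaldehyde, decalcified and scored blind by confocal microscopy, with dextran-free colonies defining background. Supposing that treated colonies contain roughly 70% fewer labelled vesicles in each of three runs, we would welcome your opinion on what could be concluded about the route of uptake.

Let's start with what we count: compartments that took in dextran and kept it through fixation and decalcification. Their number falls if macropinocytosis is blocked, but also if cells are injured, vesicles leak, or the tissue retracts and sees less dye. Dextran-free colonies account for the coral's own fluorescence, but they tell us nothing about those losses.

Now we write down what the treated colonies sit in. Getting 100 µM EIPA from a 1 mM stock is a tenfold dilution, so the bath contains 10% DMSO. That is about 1.4 M, roughly a hundred times a usual 0.1% vehicle, and the exposure lasts 75 minutes. As described, the comparison colonies get seawater alone. The solvent adds more osmoles than seawater itself contains, shrinking cells until it equilibrates, and at this level it perturbs membranes and the actin that drives fluid uptake. Retraction and mucus release are also likely.

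So what would we see if uptake were entirely insensitive to EIPA? We could quite plausibly still get 70% fewer vesicles, and get it in all three runs, because each repeats the same solvent exposure. Adding 10% DMSO to the controls would measure that effect, but would leave us comparing two sets of stressed tissue.

We therefore couldn't assign a route from this result. It would show only that EIPA plus 10% DMSO reduces vesicle labelling, with the solvent capable of explaining much or all of the drop. We should make a 50 to 100 mM stock, giving 0.2 to 0.1% DMSO, check that the drug stays dissolved in seawater, and compare it with both matched vehicle and plain seawater. If the reduction persists in intact tissue, and the labelled vesicles are large, roughly 0.2 µm to several micrometres, we would have good evidence for macropinocytosis, ideally backed by an actin or PI3-kinase inhibitor since EIPA also disturbs intracellular pH.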